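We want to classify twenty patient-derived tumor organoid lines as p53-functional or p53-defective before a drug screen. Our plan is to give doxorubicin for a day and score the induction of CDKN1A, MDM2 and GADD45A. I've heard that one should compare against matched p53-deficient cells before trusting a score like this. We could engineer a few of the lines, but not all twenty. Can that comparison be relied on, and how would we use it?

Without it, you can say only that the transcripts rose. Doxorubicin activates integrated p53 reporters in cells lacking functional p53, and CBL0137, another intercalator that evicts histones, induces endogenous targets largely without p53. It is less certain that doxorubicin does this to endogenous genes, but if it does in your organoids, you could label defective lines functional. Outcomes also differ from one lab to the next, so test it in your own cultures.

The comparison is reliable for the line, dose and readout you test, since it asks directly whether the response survives loss of p53. A few engineered lines will not prove dependence in all twenty, but they can show you which assay to use.

1. Choose a few TP53 wild-type lines and make a deficient partner for each, using pooled, verified knockout clones or dominant-negative p53.
2. Treat each pair for 24 hours with vehicle, a tight doxorubicin dose series, and etoposide or bleomycin as the p53-dependent control. The bleomycin relative Zeocin at 500 μg/ml is another starting option. Include 1 μM CBL0137 as a histone-evicting control, and adjust doses for organoids as needed.
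3. Measure all three transcripts in both partners. Confirm which ones the DNA-break control induces only when p53 is intact.
4. Report absolute increases and fold induction for each genotype, since a reduced baseline can make a small rise look impressive.
5. Assess each transcript's response to doxorubicin. Call it p53-dependent if it is abolished in the deficient partner. If it stays clearly above vehicle and background there, it has a p53-independent component and cannot by itself mark a line as functional.

Then classify all twenty lines using etoposide or bleomycin and the transcripts whose induction required p53 in your pairs. Keep doxorubicin in the score only for transcripts whose response to it also disappeared.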